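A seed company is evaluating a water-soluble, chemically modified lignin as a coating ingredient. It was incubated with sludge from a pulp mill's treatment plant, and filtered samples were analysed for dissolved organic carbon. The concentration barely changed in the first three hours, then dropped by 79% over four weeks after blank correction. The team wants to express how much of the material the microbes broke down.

Let m, b and s be the fractions of dosed carbon mineralized, built into biomass and sorbed. Filtration gives:

Dissolved carbon removal = m + b + s.

The early sample shows only that s was small at three hours. Altered fragments may bind later, so 79% cannot be assigned to biodegradation.

Sorption consumes no oxygen, so oxygen uptake supplies an independent estimate of m. In a sealed bottle with a CO₂ trap, the gas law gives:

Oxygen in grams = 32ΔPV/(8.314T),

with pressure drop in pascals, headspace in cubic metres and temperature in kelvin. Since lignin's formula is uncertain:

Biodegradation (%) = 100 × (test uptake − blank uptake)/measured chemical oxygen demand of the dose.

Measure both readouts in the same replicated bottles over 28 days, with controls, ample oxygen, 100–500 mg/L solids and 2.5–4 mg solids per mg test carbon. Their difference approximates b + s. Biomass explains roughly 10–20 points, while a much larger gap with oxygen below 60% suggests sorption. Conclude from oxygen. The procedure is unstandardized and the supporting evidence narrow, so check that inference by analysing residues.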